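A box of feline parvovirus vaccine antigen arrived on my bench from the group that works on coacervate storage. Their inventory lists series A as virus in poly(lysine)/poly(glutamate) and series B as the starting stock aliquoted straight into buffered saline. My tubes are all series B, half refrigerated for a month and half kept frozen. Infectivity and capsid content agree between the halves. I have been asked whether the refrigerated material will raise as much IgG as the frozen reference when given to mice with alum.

I first need to be clear about what the mice will receive. With virus recovered from poly(lysine)/poly(glutamate), I would predict reduced IgG on alum even if it were unheated and fully infectious. The evidence for that is limited, but leftover chains might block epitopes or compete for alum, and the release salt and sugar might interfere as well.

My tubes are series B, though. They went directly into saline, so they contain neither polypeptides nor release solution. I have no reason to predict a formulation penalty, and this is an ordinary storage comparison. Similar titers are my working expectation, which the sera will test.

1. I will agree on the smallest acceptable refrigerated-to-frozen titer ratio before starting, and choose group sizes from that margin and our usual variation between mice.
2. I will prepare both materials at the same capsid dose, using the same alum lot, alum amount, mixing time, and injection volume.
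3. I will collect baseline sera, assign mice at random, and spread the treatments across cages. Both groups will share one route and one schedule for injections and bleeds.
4. I will run coded sera in serial dilutions against native antigen, with both groups and a common reference serum on each ELISA plate. The same endpoint rule will apply throughout.
5. I will calculate the difference in mean log10 titer, refrigerated minus frozen, with its confidence interval. Raising ten to those values gives the geometric mean ratio and its limits.
6. I will report the response as preserved if the lower limit is above our margin. If the interval straddles the margin, I will call the result inconclusive.

There is no reason to search for droplets, add a polymer-removal step, or spend animals on polypeptide and release-solution groups. I can write up the standard two-group protocol this afternoon.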